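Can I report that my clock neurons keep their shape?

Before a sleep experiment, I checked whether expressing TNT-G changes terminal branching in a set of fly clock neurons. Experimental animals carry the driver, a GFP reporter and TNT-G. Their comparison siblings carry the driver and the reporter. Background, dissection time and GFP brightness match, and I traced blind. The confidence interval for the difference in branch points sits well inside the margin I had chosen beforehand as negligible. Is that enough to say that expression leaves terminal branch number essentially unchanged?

Best answer: Yes, your comparison supports that statement.

The first thing I check with a null result from TNT-G is what it was measured against. Trouble can arise when the sole comparison group expresses the inactivated toxin, IMPTNT-V. That protein may keep a little activity and can nudge branching itself. Two groups could then agree because both had moved away from normal, and you would need flies with just the driver and reporter to find out.

Your siblings already are those flies. They express no form of the toxin, so there is no residual activity to pull them toward the experimental group. The difference you calculated directly estimates the total effect of adding TNT-G, which is what you asked about.

Go ahead and report the TNT-G mean minus the sibling mean, its confidence interval, your preset margin and the number of animals. State that any change in terminal branch number in these cells appears smaller than that margin. You need no further genotype for this claim, so you can start the sleep experiment.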